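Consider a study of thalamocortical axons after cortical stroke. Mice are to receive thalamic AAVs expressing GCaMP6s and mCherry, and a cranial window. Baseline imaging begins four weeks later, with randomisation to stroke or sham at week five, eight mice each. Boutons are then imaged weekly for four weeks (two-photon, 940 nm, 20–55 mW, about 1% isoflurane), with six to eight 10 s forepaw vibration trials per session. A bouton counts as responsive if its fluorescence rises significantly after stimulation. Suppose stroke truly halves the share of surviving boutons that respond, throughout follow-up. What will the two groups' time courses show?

GCaMP6s brightens when calcium enters a bouton, mainly following action potentials in its axon. Its slow, sensitive response suits a 10 s stimulus, while mCherry identifies boutons whether or not they are active. Silent survivors can therefore stay in the denominator, and bouton loss need not be mistaken for lost responsiveness.

Stroke could alter the optical signal without altering activity, since oedema and vascular changes can dim the image and push weak responses below threshold. Movement and stimulus-evoked blood volume changes also affect fluorescence. However, anaesthesia limits movement, increased haemoglobin absorption tends to darken the signal, and mCherry reveals both shifts and poor visibility. These effects are usually small beside a clear bouton transient. They might exaggerate the first week's deficit, but are unlikely to create or cancel a twofold difference for a month.

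Isoflurane dampens sensory responses, and prolonged indicator expression or repeated imaging could cause drift. At about 1%, though, forepaw responses generally persist, the laser power is ordinary for this work, and shams share the same exposure and expression time. If stroke had no effect, the two curves should run together, including any such drift.

Spontaneous activity and noise will also make some boutons pass the significance test by chance. As a rough illustration, true shares of 30% and 15%, with 5% false positives among the remainder, would read as about 34% and 19%. That softens the contrast slightly, and would hide it only if true responders were nearly as rare as chance ones.

The groups should therefore start alike at baseline. Shams should remain roughly steady, while the stroke group falls to about half the sham share, or slightly above half, at the first post-stroke session. It should stay there through all four weeks, with no recovery towards the sham curve.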